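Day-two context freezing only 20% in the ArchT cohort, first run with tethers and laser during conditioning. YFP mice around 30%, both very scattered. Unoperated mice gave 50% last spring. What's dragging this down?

With YFP mice low too, I'd suspect the new setup, most likely a mismatch between days. If tethers and laser glow were present only during training, testing lacked part of the context. Tether on both days and shield the ferrules.

Next come weak shocks and tether stress, so watch the training videos. If flinches vary, clean the grids and measure the current. If mice struggle against the cable, add a commutator and habituate them elsewhere for three to five days. Hand-score a few tests too, since software reads cable sway as movement.

Then pilot tethered YFP mice alongside unoperated ones, as last spring is a shaky benchmark. If both stay low, try three 2-second, 0.7 mA shocks. Get controls near 50% before judging any ArchT effect.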